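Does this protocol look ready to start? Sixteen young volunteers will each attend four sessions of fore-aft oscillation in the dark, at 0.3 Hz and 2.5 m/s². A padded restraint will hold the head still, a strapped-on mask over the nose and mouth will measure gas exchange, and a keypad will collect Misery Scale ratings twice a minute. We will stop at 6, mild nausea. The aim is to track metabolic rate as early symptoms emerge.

Uncontrolled head movement is the usual objection, but your restraint deals with that. I'd question using a position on a symptom list as a countdown. Knowing that several stages lie ahead doesn't tell you whether they will take minutes or seconds.

You need those stages to last long enough to halt the platform and unstrap the mask. If they don't, someone could vomit into it with their head fixed, and inhale the vomit.

So it isn't ready, because mild nausea gives no dependable notice under this motion. Across four sessions, expect very roughly four of your sixteen to retch or vomit within 30 seconds of reaching 6. These unexplained surges can follow a plateau.

Stop at the first rating of 4 or higher, and let the keypad accept changes at any moment. Since earlier stopping is untested, use a mask and restraint that riders can release instantly, and include vomiting in the consent. Pilot without the mask first, watching each person through recovery.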